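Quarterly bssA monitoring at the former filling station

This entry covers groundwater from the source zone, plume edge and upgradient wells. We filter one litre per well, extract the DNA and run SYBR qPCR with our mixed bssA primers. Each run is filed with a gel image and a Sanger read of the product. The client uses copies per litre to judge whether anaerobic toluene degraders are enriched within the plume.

1. Record results as apparent copies, potentially inflated. SYBR detects unrelated products, which can escape both gel and Sanger checks.
2. Include uncontaminated upgradient wells, because counts near their level do not demonstrate enrichment.
3. Deep-sequence high, low and upgradient products to learn what was counted. Attach adapters to every primer and preserve their ratios so that the library reflects the assay.
4. Merge, filter and cluster reads at about 97% identity. Search a general nucleotide database to expose unrelated genes.
5. Begin with 70% identity and coverage against known bssA. Review annotations and a tree of verified references with a pyruvate formate lyase outgroup, since related genes can also match.
6. Multiply each count by f = target reads / total quality-filtered reads, with and without unresolved reads as target. Treat this as a sensitivity check, because library preparation changes proportions.
7. Redesign primers from confirmed site sequences and retest if f is low or enrichment disappears, since the assay then cannot support the conclusion.
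8. Measure benzylsuccinates, because genes indicate only potential. The absence of either does not rule out degradation.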